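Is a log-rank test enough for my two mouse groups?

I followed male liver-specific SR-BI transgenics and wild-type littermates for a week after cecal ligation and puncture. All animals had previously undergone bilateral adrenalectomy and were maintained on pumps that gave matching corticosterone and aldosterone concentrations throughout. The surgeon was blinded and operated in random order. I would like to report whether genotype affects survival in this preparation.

Best answer: Yes. Extra hepatic SR-BI complicates survival comparisons when mice rely on their own adrenals, which can run short of cholesterol and produce too little corticosterone. In that setting, each genotype needs steroid and vehicle arms. Your animals have no adrenals and have matching hormone exposure, so unequal adrenal reserve cannot explain a difference. Plot the Kaplan–Meier curves, run the log-rank test, and give survival estimates with confidence intervals. State that the result applies under fixed hormone replacement.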